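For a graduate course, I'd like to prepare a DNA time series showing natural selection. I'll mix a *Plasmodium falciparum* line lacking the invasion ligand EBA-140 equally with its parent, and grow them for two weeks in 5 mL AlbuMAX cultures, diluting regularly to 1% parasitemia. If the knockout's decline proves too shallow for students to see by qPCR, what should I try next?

You are counting on a mutation to impose its penalty in whichever medium happens to be routine. But the strength of selection depends on the environment too, and a weak response may say little about the gene elsewhere.

With AlbuMAX, this knockout may still make up around two-fifths of the culture after a fortnight, which students could mistake for neutrality. With human serum, it can be almost gone. No one has established why, and the evidence is sparse, so rehearse with your own lines.

Try the two supplements alongside each other, adding 0.5% AlbuMAX II or 10% compatible, non-immune serum to the same base. Keep the lines apart for four days in each medium to adapt, then mix synchronized rings 1:1 in replicate wells. Collect DNA at mixing and every 48 hours, so that a steep fall isn't missed, and have the class calculate a cost for each medium.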